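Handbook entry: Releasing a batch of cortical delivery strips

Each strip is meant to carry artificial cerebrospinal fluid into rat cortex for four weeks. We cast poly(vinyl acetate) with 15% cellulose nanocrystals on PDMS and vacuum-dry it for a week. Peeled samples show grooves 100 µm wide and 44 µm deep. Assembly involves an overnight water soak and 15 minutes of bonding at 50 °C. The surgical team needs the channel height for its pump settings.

Quoting 44 µm would overstate the sealed height roughly two- to fourfold, because soaking and bonding flatten unpressed grooves.

1. Recast at 50 µm width, since implanted 100 µm channels can collapse even after pressing.
2. Hot-press the dry film on its mold, and the cover on its slab, at 90 °C for one hour before demolding. This is what preserves the shape.
3. Assemble as usual, section spares and report that height, because it governs flow.
4. Monitor delivery after surgery, as long-term evidence remains slim.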